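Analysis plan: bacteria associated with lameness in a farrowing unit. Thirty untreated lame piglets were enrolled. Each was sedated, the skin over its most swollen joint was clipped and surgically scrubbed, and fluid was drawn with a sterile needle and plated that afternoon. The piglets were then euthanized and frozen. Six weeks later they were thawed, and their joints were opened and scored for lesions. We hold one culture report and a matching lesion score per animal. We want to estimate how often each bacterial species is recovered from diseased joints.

The plan depends on how each sample reached the plate. When a joint is swabbed through the skin of a thawed carcass, organisms in hair and folds have had time to multiply, and they can survive brief flaming and follow the swab inside. That work calls for 70% alcohol, left to evaporate before flaming, and a normal-looking joint sampled first as a control.

Our cultures came from live animals through surgically prepared skin. They were plated before the carcasses entered the freezer, so storage and thawing cannot have affected them. We will therefore use the ordinary analysis.

1. Match each culture to the lesion score of the same joint.
2. For each species, divide the number of diseased joints yielding it by the number of diseased joints cultured, and give a 95% Wilson interval.
3. Treat moderate or profuse pure growth of a recognized pathogen as a probable cause.
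4. List scant, mixed and negative cultures separately, keeping them in the denominator.

No additional swabs from the carcasses are needed.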